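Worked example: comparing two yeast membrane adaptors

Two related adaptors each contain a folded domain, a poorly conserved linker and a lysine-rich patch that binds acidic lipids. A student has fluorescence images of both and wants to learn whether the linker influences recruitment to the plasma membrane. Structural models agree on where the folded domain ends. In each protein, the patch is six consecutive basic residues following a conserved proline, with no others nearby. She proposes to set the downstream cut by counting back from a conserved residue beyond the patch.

Before accepting a counted boundary, compare the charged motifs next to it. When the donor's motif is longer, counting can leave its first residue on the linker side of the cut. The chimera then acquires both a new linker and an extra charge, and their effects are confused. Such cases require aligning the motifs as complete units and cutting outside them.

These adaptors have patches of equal length, and the proline marks an unmistakable edge in both. The same count lands at the start of each patch, so the student's proposal is correct.

She should take donor sequence from just after the folded domain through the proline, and continue with the recipient's first patch residue. After assembly, she should sequence across both joins, as for any construct. One chimera is enough, since no residue has a disputed assignment.

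She can then image it beside the unmodified recipient, choosing cells with similar expression, and calculate the ratio of membrane to cytoplasmic fluorescence. A consistent shift in that ratio supports a role for the linker in recruitment.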